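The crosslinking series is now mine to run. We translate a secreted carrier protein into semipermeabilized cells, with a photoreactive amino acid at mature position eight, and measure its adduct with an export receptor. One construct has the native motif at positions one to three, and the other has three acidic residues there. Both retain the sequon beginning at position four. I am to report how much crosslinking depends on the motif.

A simple adduct ratio could mix two effects. The native construct can be glycosylated despite co-translational receptor binding, while the acidic one may be cleaved normally but never glycosylated. Losing a nearby glycosylation site can itself strengthen crosslinking. Acidic mutants do not all lose the glycan, and labs' experiences differ, so I will check unirradiated samples first.

I need acceptor-to-glutamine versions of both constructs, plus a cleavage-blocked glutamine version. On a long gel, I will compare the bands protected from proteinase K. If the acidic protein matches both cleavable standards, 2–3 kDa beneath the native one, it is cleaved and glycan-free. If it runs above its glutamine counterpart, it is glycosylated. The blocked version helps resolve cleavage versus charge if the standards disagree. Endo H should move only the glycosylated proteins.

If the glycan is lost, I will measure crosslinking with the glutamine pair, after confirming that the native-motif member binds and is secreted. Moving the probe onto the acceptor position would also remove the glycan.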